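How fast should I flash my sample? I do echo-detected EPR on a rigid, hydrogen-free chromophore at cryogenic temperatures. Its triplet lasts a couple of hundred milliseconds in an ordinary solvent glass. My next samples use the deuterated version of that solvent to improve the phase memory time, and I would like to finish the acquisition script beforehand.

Allow for a lifetime 1.3 to 1.4 times longer, then remeasure it in the new glass. Even a hydrogen-free molecule can lose energy to its solvent. When total decay is only a few per second, removing about 1 s⁻¹ through deuteration matters, and your old timing would leave extra triplets at each flash.

Use f ≤ 1/[τ ln(1/r)], with r the tolerable surviving fraction. The multiplier is thinly supported, so flash slowly, follow the echo for at least five expected lifetimes, and reset f from the slow decay that remains after the spins thermalize.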